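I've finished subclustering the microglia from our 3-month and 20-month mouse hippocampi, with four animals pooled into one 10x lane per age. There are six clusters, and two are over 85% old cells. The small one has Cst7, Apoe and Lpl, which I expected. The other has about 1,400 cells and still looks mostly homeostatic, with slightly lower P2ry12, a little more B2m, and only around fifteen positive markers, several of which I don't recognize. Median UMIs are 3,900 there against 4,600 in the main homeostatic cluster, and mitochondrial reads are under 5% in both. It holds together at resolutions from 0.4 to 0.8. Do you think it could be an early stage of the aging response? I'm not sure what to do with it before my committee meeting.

It could be, but my best bet is that these are your old homeostatic microglia, separated by a mild age shift, a lane effect, or both. Lower P2ry12 and higher B2m fit aging, but one pooled lane per age can't separate age from batch, and stability across resolutions doesn't help with that. The modest UMI gap is less worrying.

Start with the fifteen markers. H2-D1, H2-K1, Lyz2, Ifitm3 or Bst2 would support aging. Gm42418, AY036118, Lars2, Cmss1 or Cdk8 suggest a library artifact, possibly from misassigned ribosomal RNA reads. Fos, Jun and Hspa1a suggest dissociation stress, and Xist or Ddx3y suggest the pools differ in sex. Also compare the lanes within any other cell types you captured. A few unrelated genes shifting the same way everywhere are probably technical, while a coherent program, such as an interferon response, may be real aging and should stay. Remove the nuisance genes and Malat1 from the variable features, rerun scaling and PCA, and recluster. If the cluster dissolves, merge it into the homeostatic one.

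If it survives with coherent markers, score the signature per mouse in a replicated aging dataset, such as Tabula Muris Senis.

For the committee, lead with the Cst7/Apoe/Lpl population and call this one "homeostatic-like, enriched in the aged sample," since "early" implies a progression you haven't measured. Propose RNAscope for two or three markers in four or five individual mice per age.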